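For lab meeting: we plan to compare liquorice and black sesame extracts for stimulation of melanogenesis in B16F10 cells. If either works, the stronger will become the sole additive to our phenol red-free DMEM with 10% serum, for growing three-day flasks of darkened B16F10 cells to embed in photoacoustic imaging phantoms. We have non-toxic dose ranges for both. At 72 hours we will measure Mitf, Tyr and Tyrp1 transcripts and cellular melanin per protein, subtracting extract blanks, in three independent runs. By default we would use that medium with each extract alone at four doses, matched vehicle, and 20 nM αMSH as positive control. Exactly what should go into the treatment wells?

The wells should reproduce the intended use, which is one extract darkening B16F10 cells over three days in this medium with nothing else added. Co-treatment with αMSH would suit a search for inhibitors or potentiators, but here it could favour an extract that does nothing alone. Liquorice does contain tyrosinase inhibitors, so it may lighten the cells, but that would be a valid result for this purpose.

Substrate supply is the next consideration. Standard DMEM contains about 0.4 mM tyrosine, or roughly 145 µg in a 2 mL well. Half a million cells making a generous 50 pg of melanin each would produce 25 µg, leaving ample room for protein synthesis. Extra tyrosine or L-DOPA is therefore unnecessary, and would raise background pigmentation under conditions the flasks will never see. Serum may influence the baseline, but it is the same in the vehicle wells and the eventual flasks.

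Extract colour could imitate melanin, particularly with black sesame. However, if a well received 200 µg of extract and washed cells retained 1%, that would be 2 µg of mostly weakly absorbing material, against the tens of micrograms of melanin in usefully darkened cells. Those figures are illustrative, but the extract blanks and transcript measurements also help distinguish colour from induction. Toxicity is covered by the established dose ranges, and differences in growth by normalisation to protein.

An early Mitf peak may have passed by 72 hours, and some melanin will be secreted. Neither undermines the choice, because the phantoms depend on pigment remaining in the cells on day three, which is exactly what is measured. The αMSH wells will show whether the cells were able to respond.

The default design carries little risk of selecting the wrong additive and should go ahead. Treatment wells should contain cells in phenol red-free DMEM with 10% serum and one extract at one of its four doses, with matched vehicle and 20 nM αMSH in separate control wells.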